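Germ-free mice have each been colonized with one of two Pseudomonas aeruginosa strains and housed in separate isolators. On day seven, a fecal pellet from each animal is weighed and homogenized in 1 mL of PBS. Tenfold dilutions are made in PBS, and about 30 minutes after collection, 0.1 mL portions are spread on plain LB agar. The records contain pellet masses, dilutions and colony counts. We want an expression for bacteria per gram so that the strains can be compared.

A colony appears only when a living cell reaches the plate and is able to grow on that particular agar. A count therefore reflects both abundance and recovery.

Let a pellet of mass m contain N viable units per gram. Homogenizing it in volume V gives a concentration of Nm/V. Diluting by a factor D and spreading volume v delivers Nmv/(VD) units. If a fraction r of these grows, the expected colony count is C = rNmv/(VD).

The term r needs attention when PBS handling is followed by plating on LB containing triclosan. That sequence can push r well below one, to an extent that varies with strain and apparently with crowding on the plate. Here the agar is plain LB, and half an hour in PBS alone does not appreciably reduce recovery. These mice also carry no competing flora that would call for selection.

We can thus take r as approximately one and obtain the usual formula, N = CDV/(vm). With the stated volumes, CFU/g equals 10CD/m, with m in grams. Apply this to well-separated colonies and compare the strains' log counts.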